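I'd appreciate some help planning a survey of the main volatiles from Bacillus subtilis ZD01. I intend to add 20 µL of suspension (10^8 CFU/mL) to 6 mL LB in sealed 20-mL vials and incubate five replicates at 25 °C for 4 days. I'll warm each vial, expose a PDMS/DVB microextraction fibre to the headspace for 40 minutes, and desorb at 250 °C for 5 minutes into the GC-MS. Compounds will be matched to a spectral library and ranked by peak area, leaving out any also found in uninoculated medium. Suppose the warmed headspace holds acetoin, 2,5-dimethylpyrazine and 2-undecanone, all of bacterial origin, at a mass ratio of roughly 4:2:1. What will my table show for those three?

Your table is unlikely to show 4:2:1. It will probably show the reverse order, with 2-undecanone giving the largest peak, 2,5-dimethylpyrazine next and acetoin the smallest. The exact ratio cannot be predicted without calibration.

The reason is that the GC-MS measures what the fibre collects, and PDMS/DVB is selective. 2-Undecanone is a hydrophobic, eleven-carbon ketone that the coating retains strongly. Acetoin is small, polar and much more volatile, so it is held weakly, while dimethylpyrazine falls between them. As a rough estimate, the fibre's affinity for undecanone exceeds that for acetoin by a hundredfold or more, and only a fourfold advantage is needed to cancel acetoin's lead.

The 40-minute exposure reinforces this. Acetoin reaches its low equilibrium loading early, while undecanone keeps accumulating as the culture replenishes the headspace. If the DVB sites become crowded, strongly bound compounds can also displace acetoin. Differences in detector response add some further distortion, though usually much less. All five replicates will share these biases, so they could agree closely and still give the wrong abundance ranking.

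Dimethylpyrazine could also disappear from the table altogether. Autoclaved LB often contains some, and your rule would exclude it even if the bacteria made nearly all of what is in the culture vial. It is better to retain compounds that clearly exceed the blank.

The method is suitable for listing candidate volatiles, provided you label the values as relative peak areas on this fibre. To rank headspace abundance, sample the warmed vials with a heated gas-tight syringe and calibrate against fully evaporated authentic standards. To measure amounts in the culture instead, keep the fibre and use standard additions under identical extraction conditions.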